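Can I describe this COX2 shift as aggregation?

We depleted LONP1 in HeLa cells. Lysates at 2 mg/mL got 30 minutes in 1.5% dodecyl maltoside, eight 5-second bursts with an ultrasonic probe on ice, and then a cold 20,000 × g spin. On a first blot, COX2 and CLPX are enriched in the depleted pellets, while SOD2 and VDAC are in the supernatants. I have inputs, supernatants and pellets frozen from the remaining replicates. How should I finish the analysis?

Calculate the insoluble share of COX2 in each replicate, and read a consistent rise over control as support for aggregation. Your existing fractions are suitable.

That reading is unsafe when a lysate goes straight from gentle detergent into the centrifuge. A membrane protein can then sediment in easily dispersed material, and you need sonicated and unsonicated extracts to interpret it. Your lysates, however, were sonicated in detergent before the spin, so these pellets have already withstood that treatment. The controls also indicate a suitable power setting, because CLPX remained insoluble while SOD2 and VDAC were extracted.

You can finish in the ordinary way.

1. Rinse each pellet twice with PBS to remove leftover supernatant.
2. Add buffered 8 M urea with 1% SDS, matching the volume of lysate that produced the pellet. Mix hard for one hour.
3. Run equal volumes of input, supernatant and dissolved pellet, with control and depleted samples on the same gel. Keep exposures within the linear range.
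4. Probe for COX2, CLPX, SOD2 and VDAC, and confirm that the controls behave as they did on your first blot.
5. Divide the pellet signal by the sum of the pellet and supernatant signals. That sum should match the input, and a large shortfall suggests lost or undissolved material.
6. Compare the shares across biological replicates. Present total COX2 from the inputs separately, since depletion may lower its abundance as well as its solubility.

If the increase holds, write that LONP1 depletion raises the sonication-resistant insoluble share of COX2, supporting aggregation. Give the detergent, probe settings and spin conditions in your methods, because they define what counted as insoluble.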